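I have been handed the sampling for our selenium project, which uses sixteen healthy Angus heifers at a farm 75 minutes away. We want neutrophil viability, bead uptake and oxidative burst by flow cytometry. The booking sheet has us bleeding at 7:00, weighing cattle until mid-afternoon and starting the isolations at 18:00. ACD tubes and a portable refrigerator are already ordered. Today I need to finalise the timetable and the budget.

That sheet leaves the blood waiting eleven hours. Neutrophils undergo apoptosis even in cold ACD, so I could find about a third dying before I test anything. I need isolation under way by 10:00, three hours after the first draw. From 180 minutes I subtract 75 for driving, 20 for packing and handover, and 25 as a margin, leaving 60 for bleeding. We have to stay for weighing, so I will budget for a courier to collect at 8:00 and a technician to receive the tubes. Any heifers that do not fit become a second batch, balanced by treatment.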